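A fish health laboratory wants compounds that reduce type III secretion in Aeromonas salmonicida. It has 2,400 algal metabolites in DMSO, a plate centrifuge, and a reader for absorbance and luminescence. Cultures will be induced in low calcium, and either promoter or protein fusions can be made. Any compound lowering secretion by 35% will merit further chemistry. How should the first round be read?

The aim is to detect a partial loss, so the distance between process and signal matters. An indirect signal may need so little activity that it ignores a substantial fall. In cells strongly stimulated with interferon, a kinase can seem not to hinder the coating of parasite vacuoles, possibly because coat protein is in excess, and a thinly coated vacuole still counts as positive.

A promoter fusion might similarly score a half-inhibited culture as normal, and the compound would be discarded. In Yersinia, the feedback that lowers yop transcription seems to require about 70% inhibition, so reductions of 30–50% can give no signal for any cutoff to catch. That estimate is thinly supported, and Aeromonas would need its own comparison of reporter and gels, using a partial inhibitor.

The laboratory should therefore measure export for every metabolite. Validate an effector–β-lactamase fusion against gels, then assay cleared supernatants with nitrocefin at 490 nm. Scale readings between vehicle and secretion-null controls, allowing for cell density. Advance reproducible reductions near 35% or greater, after excluding toxicity and inhibition of the enzyme itself.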